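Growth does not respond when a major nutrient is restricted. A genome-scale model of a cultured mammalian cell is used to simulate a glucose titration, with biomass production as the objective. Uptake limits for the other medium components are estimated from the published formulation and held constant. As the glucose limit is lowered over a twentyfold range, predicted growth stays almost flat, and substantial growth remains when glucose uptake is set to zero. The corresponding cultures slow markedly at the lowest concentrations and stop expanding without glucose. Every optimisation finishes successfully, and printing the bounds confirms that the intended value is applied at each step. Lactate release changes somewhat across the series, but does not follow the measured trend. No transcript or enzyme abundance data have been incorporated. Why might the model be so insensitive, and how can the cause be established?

The likeliest explanation is that the other uptake limits are too generous, so the model replaces glucose with amino acids. A formulation says what is available, not how fast cells consume it. Given ample glutamine and oxygen, the model can make ATP by respiration and sugar phosphates by gluconeogenesis, while growth stays capped by something else, often an essential amino acid. That would also explain the poor lactate trend.

The quickest test is to run parsimonious FBA at zero glucose and rank every importing boundary reaction by the carbon it supplies. Close the main suppliers in turn, then together, and relax each saturated uptake slightly to find what sets the plateau. If amino acids dominate, replace their limits with measured rates in mmol per gram dry weight per hour, or published rates for similar cells, and cap oxygen at a measured value. Check also for flux through PEP carboxykinase and fructose bisphosphatase, restricting it only where expression or tracer evidence supports that.

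If sinks or nutrients absent from the medium appear in the list, the model has a hidden food supply. Close all uptake, including through sinks, and reopen only actual medium and serum components. Glycogen, other sugars and nucleosides deserve particular attention.

If the imports look reasonable, energy may be too cheap. Close all inputs, relax forced fluxes and maximise ATP hydrolysis. The result should be zero, and any cycle producing ATP needs its reaction directions or stoichiometry corrected. Confirm too that a maintenance ATP demand is enforced in normal runs.

When repeating the titration, run from the measured glucose uptake down to zero, because even a twentyfold range can sit above what the model needs. Keep lactate out of the fitting as an independent check. If growth remains insensitive, try expression or enzyme constraints. Arrest can also reflect signalling or redox stress that FBA does not represent, in which case constrain each condition with its measured rates and treat growth as an input.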